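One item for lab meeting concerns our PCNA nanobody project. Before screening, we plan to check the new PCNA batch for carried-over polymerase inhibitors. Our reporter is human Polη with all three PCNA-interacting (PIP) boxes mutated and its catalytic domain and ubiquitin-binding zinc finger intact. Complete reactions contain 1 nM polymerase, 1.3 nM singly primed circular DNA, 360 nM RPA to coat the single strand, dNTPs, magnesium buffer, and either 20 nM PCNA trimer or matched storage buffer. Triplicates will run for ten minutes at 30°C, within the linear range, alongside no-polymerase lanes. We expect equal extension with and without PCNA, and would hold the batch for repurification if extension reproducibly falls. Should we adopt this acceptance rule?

Your rule works only if clean PCNA would leave this reaction unchanged, so I looked for ways the protein itself could alter extension.

The most serious would be a clamp sitting at the primer terminus and obstructing a polymerase that cannot engage it properly. With 20 nM trimer and 1.3 nM DNA, there is enough to occupy every template. However, your complete reaction contains neither RFC nor ATP, and a circle offers no end for the ring to slide over. Spontaneous loading should be negligible in ten minutes, so neither obstruction nor stimulation by a loaded clamp is likely.

Free PCNA might instead sequester the polymerase, since it is in twentyfold excess. Binding depends on concentration relative to affinity, though. With the PIP boxes mutated, I would expect any residual affinity to be micromolar or weaker, which would tie up about two percent of the enzyme at most. The intact zinc finger does not change that, because it recognises ubiquitin, and I am assuming your batch is ordinary unmodified PCNA.

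Could the RPA balance make the assay erratic? If the circle is M13-sized, you have roughly 9 micromolar nucleotides, needing about 310 nM RPA at thirty nucleotides each. Your 360 nM covers that with little to spare, and both arms receive the same amount. There is no good reason for 20 nM unloaded PCNA to disturb that coating.

Finally, an inhibitor could be missed if the reaction had already reached its plateau, but you are working in the linear range, with polymerase below the template concentration. Matched storage buffer accounts for the intended salt and glycerol, and the no-polymerase lanes establish the background. A reproducible fall would therefore point to something unwanted in the preparation, whether a direct inhibitor or a nuclease, and either would justify repurification.

Yes, adopt the rule as written. I am fairly confident that a clean batch will give equal extension, and that result would answer your question about carried-over inhibitors of this polymerase at the concentration tested.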